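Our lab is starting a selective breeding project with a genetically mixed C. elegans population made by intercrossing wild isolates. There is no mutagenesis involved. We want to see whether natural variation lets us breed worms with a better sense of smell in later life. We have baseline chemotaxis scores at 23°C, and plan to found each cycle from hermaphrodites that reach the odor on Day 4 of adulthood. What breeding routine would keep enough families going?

Combine young males with an early, one-day FUdR treatment. By Day 4, hermaphrodites have few sperm of their own left, and even mating gives limited broods. People usually keep FUdR away from breeding stock because it stops eggs hatching, yet a pulse followed by withdrawal can increase the offspring those older mothers produce after mating.

Synchronize eggs and raise them without drug. Move the worms to 25 µM FUdR at 48 hours, checking that they are around late L4 to young adult, since wild backgrounds may develop at different rates. At 72 hours, wash them onto fresh, drug-free lawns. Run chemotaxis at 144 hours without sodium azide, then give the chosen hermaphrodites Day 1 males from your breeding population.

The evidence is slim, and the gain may differ among your genotypes. Run a pilot with and without the pulse, each with and without males, and count viable young per mother and the proportion with any. Divide the number of families you need by that proportion to get your minimum collection. Pulse your unselected control populations too, since the treatment could itself favor some genotypes.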